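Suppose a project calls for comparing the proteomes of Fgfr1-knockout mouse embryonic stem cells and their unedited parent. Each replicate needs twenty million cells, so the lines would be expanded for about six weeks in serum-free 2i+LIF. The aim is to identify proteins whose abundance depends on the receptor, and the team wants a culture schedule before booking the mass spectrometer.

A final harvest is the product of the expansion at every passage, so any sustained slowing compounds. In bench experience, Fgf4-mutant E14tg2a cells carrying inducible GATA4-mCherry proliferate much more slowly in long-term serum-free 2i+LIF. Receptor mutants may or may not follow suit, so check before sharing one schedule.

1. Freeze vials early and keep a backup in 2i+LIF with 10% fetal bovine serum, a workable choice for the Fgf4 mutants.
2. Count two knockout clones and the parent for several weeks, with and without serum. Ideally add a mock-edited subclone, because editing and subcloning could themselves affect growth.
3. Calculate F as cells harvested over cells seeded. Split no more thinly than 1:F, or stocks will dwindle.
4. Stay serum-free if nothing slows. Examine the medium, selection and clones if controls also slow or serum fails to help.
5. If only knockouts slow and serum helps, expand both genotypes in serum and withdraw it together at least one day before harvest. Lingering serum effects could otherwise pass for receptor effects.

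Book the instrument once the counts support a harvest date.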